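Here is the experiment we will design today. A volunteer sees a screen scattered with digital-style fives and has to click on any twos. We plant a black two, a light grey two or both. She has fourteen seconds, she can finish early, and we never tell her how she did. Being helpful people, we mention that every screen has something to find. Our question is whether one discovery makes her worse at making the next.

"Every screen has something to find." A search researcher would stop you right there. Imagine you are eight seconds in with nothing. Do you quit? Of course you don't, because you were promised a target. Now imagine you have found one. You may well quit, since the promise has been kept.

Follow that into the arithmetic. For each volunteer, we multiply the hit rates for black alone and grey alone, using matched layouts, and subtract the rate of finding both. That is the subsequent search miss effect. Our helpful remark raises the product and leaves the last term roughly where it was. The effect might double or more with nobody getting worse, though the evidence for that size is slim.

So tell her, "You may find none, one or two." Let her finish without clicking, and include some screens of only fives. Then check in a pilot whether lone-target misses take much longer than hits, counting timeouts as fourteen seconds. If so, revisit your wording and interface. And always report your instructions and both accuracies.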